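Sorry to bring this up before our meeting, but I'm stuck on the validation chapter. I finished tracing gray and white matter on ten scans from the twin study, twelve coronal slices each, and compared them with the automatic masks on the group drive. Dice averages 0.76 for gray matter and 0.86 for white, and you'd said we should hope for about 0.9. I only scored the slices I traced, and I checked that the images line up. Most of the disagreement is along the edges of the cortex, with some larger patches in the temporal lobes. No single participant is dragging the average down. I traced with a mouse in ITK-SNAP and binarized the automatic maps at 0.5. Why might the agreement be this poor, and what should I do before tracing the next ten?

My best bet is that you're mostly seeing small boundary differences, with a separate problem in the temporal lobes. Cortex is only two or three voxels thick at 1 mm, so a one-voxel disagreement along one edge can bring Dice down to about your level. The 0.9 target may have been optimistic for gray matter. Hold off on the next ten and work through these in order.

1. Map the direction of the errors. Show manual-only and automatic-only voxels in different colors. A consistent rim suggests different boundary rules or a biased segmentation, while scattered errors suggest tracing noise. Calculate surface Dice with a one-voxel tolerance too, in 2D because your slices are separate. A high score would confirm that most errors are small.

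2. Inspect the temporal patches on the T1. If the tissue looks shaded or the brain mask clips it, redo the bias correction or extraction. If the patches follow the hippocampus or amygdala, check that both methods count those as gray matter.

3. Find out how the group drive masks were made. You want native-space, unsmoothed, unmodulated maps, and alignment alone doesn't establish that. Try assigning each brain voxel to its most probable class, since a 0.5 threshold can leave mixed voxels unlabeled, though I'd expect only a small gain.

   If they came from FSL's FAST, check for priors. MNI priors can tilt it toward too much white matter and too little gray, even when used only for initialization (-a), and custom priors averaged from such segmentations inherit some of that bias. If either was used, rerun your ten without priors and compare Dice and signed volume differences. If that helps and the twins are adults, age-matched priors averaged from prior-free segmentations and kept active throughout (-A, -a and -P) may improve gray matter further. Confirm any pipeline change on the next ten.

4. Measure your own repeatability. Retrace about ten slices across several participants without viewing either set of masks, and ask someone else to trace them too. If manual agreement is around 0.8, the reference is a major limit. If it's above 0.9, look harder at the automatic method.

Then write down your boundary rules, fix the zoom and contrast procedure, and borrow a pen tablet if you can. Don't adjust the tracings or threshold to improve Dice, because that would undermine the validation. If 0.76 survives these checks, it's reportable alongside the surface and repeatability scores. Bring three or four overlays to our meeting, including the worst temporal patch.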